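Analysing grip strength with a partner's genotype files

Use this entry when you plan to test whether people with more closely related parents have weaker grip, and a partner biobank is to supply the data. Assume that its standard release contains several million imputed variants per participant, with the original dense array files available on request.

Imputation is the crucial detail. In human array calls, F_UNI's SNP-wise scoring yields about var(F_ROH)/var(F_UNI) of the slope from F_ROH, the genome share in homozygous runs beyond 1.5 Mb. After imputation, that advantage is unproven.

1. Request the original calls, because imputation may inflate F_ROH slopes.
2. Call runs and divide their total kilobases by 3,000,000 to obtain F_ROH.
3. Model both scores individually and jointly, since labs disagree. Check for that scaling and little extra from F_UNI.
4. Unless clearly contradicted, report the array-based F_ROH slope.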